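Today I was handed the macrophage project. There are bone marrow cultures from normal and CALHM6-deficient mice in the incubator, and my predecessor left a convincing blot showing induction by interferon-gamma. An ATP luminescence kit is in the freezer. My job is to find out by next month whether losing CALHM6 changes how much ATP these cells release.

I could give primed cells a quick EDTA pulse, as for CALHM1, but that assumes a channel waiting at the surface. The blot only tells me the protein exists. CALHM6 sits mostly inside cells, which probably explains why chelation fails to reveal it. I would be setting up a false negative.

So I need to catch ATP while activation unfolds. I'll put 150,000 resting cells in each well of a 48-well plate, in regular DMEM with its calcium intact. Poly(I:C) (50 µg/ml) and LPS (100 ng/ml) go in together. Slowly released ATP would get degraded, so 1 mM ARL 67156 goes in from the start, including in unstimulated wells. Then I leave the medium alone for three hours at 37°C.

I'll read supernatants against nanomolar standards in that medium, subtract each genotype's baseline, and take the knockout rise away from the wild-type rise. A few broken cells could fool me, so I need LDH readings. These conditions rest on limited evidence, and I'll pilot the timing and ATP spike recovery first.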